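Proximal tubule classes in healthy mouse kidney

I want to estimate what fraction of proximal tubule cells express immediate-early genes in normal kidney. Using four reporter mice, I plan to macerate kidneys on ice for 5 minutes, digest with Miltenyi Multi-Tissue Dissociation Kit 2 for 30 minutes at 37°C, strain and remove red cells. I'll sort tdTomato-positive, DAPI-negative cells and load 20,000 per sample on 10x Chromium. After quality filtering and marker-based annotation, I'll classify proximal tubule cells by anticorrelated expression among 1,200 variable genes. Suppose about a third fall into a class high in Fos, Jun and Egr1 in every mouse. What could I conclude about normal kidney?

Let's follow a tubule cell from the mouse to the droplet and ask when it could have made these transcripts. Five minutes on ice should do little. Then we give it thirty minutes at 37°C while enzymes strip away its matrix and neighbours. It is alive, injured and warm enough to transcribe. Fos, Jun and Egr1 respond to such stress within minutes, and their messages peak at around half an hour, so our digest is close to an ideal induction protocol.

Could that account for a third of the cells? Easily, because these genes start low and can rise tenfold or more. Cells released at different times experience different stresses, so some respond strongly and others weakly. Our anticorrelation method would then split that coordinated response into a tidy class. Agreement across four mice doesn't help, since each gets the same digest, and neither DAPI exclusion nor ordinary quality filters remove viable, stressed cells.

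We also have a denominator problem. Proximal tubule cells are fragile, and we count only those that are tagged and survive digestion and sorting. That could shift the fraction either way, although it is probably secondary to induction.

So we can conclude that about a third of recovered cells express these genes after processing. The class is most likely largely made by dissociation, and the fraction in normal kidney is probably much smaller. A real subset may exist, but these data cannot size it, and regressing out stress genes would remove the very signal we want. We should count Fos, Jun and Egr1 transcripts by single-molecule in situ hybridization, with Lrp2 as a proximal marker, in rapidly fixed kidney. For a sequencing comparison, we can split each kidney between the warm digest and either snap-frozen nuclei or cold protease digestion with a transcription inhibitor. We should expect the class to shrink sharply.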